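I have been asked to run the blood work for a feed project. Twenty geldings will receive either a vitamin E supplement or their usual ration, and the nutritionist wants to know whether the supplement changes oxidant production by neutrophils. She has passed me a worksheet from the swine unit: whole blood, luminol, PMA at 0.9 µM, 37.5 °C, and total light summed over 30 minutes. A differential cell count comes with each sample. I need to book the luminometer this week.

Before I book anything, does that half hour contain the response? It suits pigs, whose signal tops out after 10–15 minutes. Horse blood at this dose and temperature takes more like 50–60 minutes. I would be summing just the early climb, and if the supplement merely delayed the burst, I would tell her that it reduced it.

So I need at least 90 minutes per run, with a reading every 5 minutes and the tubes kept warm and dark in between. Each sample gets a buffer control and starts within 30 minutes of collection.

I shouldn't treat 55 minutes as settled for healthy geldings, since the evidence behind it is slim. I'll try three of ours first and look for a clear decline after the maximum. If the highest value sits near the end, the runs get longer.

Afterwards I'll express light per neutrophil and compare the diets across the full curve, using a mixed model with a random horse intercept and autoregressive errors. I'm booking two-hour slots for now.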